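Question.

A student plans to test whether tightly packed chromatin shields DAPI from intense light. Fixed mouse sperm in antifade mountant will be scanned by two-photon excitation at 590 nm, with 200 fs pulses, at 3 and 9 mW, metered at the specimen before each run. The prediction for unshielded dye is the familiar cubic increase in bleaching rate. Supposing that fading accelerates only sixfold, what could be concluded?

Model answer.

One might fear that the optics deliver less than a threefold rise in power, but metering at the specimen excludes that.

The weakness is that the baseline is a formula obtained from other materials. Such a formula brings their rates with it, so an ordinary member of a different class can look exceptional. Viral doses intended for widespread gene delivery mislead in this way when used to seed a few vascular lesions in newborn mice: even a seemingly low dose gives dozens, probably in part because each needs only a rare initiating event.

Here, steeply bleaching fluorophores supply the expectation of a 27-fold increase. The student would credit chromatin with the entire gap between 27 and six, although the dye's ordinary behaviour could account for it.

Cubic bleaching is not a safe default for DNA stains. Limited evidence puts the exponent of fixed, mounted DAPI near 590 nm above 1 and no higher than 2, with no established mechanism. Tripling power should thus accelerate fading 3–9 times, and, since signal has an exponent near 1.7, cost about the same bleaching per photon. Sixfold corresponds to an exponent of 1.6 and does not demonstrate shielding.

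To test the idea, mount loosely packed nuclei alongside the sperm. Record decays on fresh fields at 3, 5 and 7 mW, avoiding saturation, and compare the slopes of log fading rate against log power.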